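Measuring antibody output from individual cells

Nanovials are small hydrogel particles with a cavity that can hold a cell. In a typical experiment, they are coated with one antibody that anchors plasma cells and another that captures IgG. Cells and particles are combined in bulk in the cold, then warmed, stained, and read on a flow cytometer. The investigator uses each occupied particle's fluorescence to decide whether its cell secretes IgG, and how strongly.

This interpretation holds only if the IgG came from the resident cell. A warm plasma cell exports roughly 10,000 antibodies per second, so even the small residue of activity on ice can mark neighboring particles during loading. Later washes cannot undo that binding.

The remedy has three stages. First, supplement the washed, chilled cells with unconjugated anti-IgG at about 25 µg/mL, and only then combine them with the nanovials. Second, after an hour on ice, remove the blocker and free cells with two cold rinses on a 20 µm strainer. Blocker carried into the warm step would intercept the secretion being measured. Third, incubate in fresh medium at 37 °C for about 30 minutes and stain on ice. Longer capture fills the binding sites and narrows the dynamic range, although slow secretors may justify it after a time course.

The dose has not been widely validated and should be piloted against unblocked loading. With successful blocking, particles holding IgM or IgA cells approach the fluorescence of particles never exposed to cells, while IgG secretors stay bright.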